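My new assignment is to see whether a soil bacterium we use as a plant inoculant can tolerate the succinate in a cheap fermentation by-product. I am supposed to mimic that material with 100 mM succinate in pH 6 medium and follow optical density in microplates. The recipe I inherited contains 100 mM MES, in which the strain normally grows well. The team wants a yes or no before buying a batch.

Above all, I need wells with and without succinate at each of 0, 10, 50 and 100 mM MES. Good growth in MES alone cannot tell me how the pair behaves. A tolerated buffer can make an otherwise helpful acid look inhibitory, and we might reject a usable feedstock.

The evidence for this is slim and concerns phosphate, so my plate must establish whether it applies to MES and this organism.

I will use three separately grown inocula, include cell-free blanks and bring every complete medium to pH 6. At each MES level, I will calculate blank-corrected density with succinate divided by that without it. Then I will test the succinate × MES term in a model of density. I also need final pH, since drift could mimic an interaction.

Succinate contributes roughly 0.25 M ionic strength here, so separate wells with 250 mM sodium chloride will show what comparable salt does.

My answer will rest on the lowest MES level holding pH within about 0.3 units. If adjacent levels disagree, the team gets each result with its pH.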